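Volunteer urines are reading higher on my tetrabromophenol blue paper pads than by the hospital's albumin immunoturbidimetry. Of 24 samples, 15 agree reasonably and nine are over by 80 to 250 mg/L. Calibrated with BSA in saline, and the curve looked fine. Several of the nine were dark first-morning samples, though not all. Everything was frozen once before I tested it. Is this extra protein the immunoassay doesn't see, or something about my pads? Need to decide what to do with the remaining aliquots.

It's most likely your pads. Tetrabromophenol blue responds much more strongly to albumin than to most other proteins, so an excess of 80 to 250 mg/L would take a lot of other protein, which is unlikely in nine of 24 volunteers. Keep the aliquots frozen, ideally at −80 °C, until you're ready to run the checks together.

- The likeliest cause is urine overpowering the pad's buffer. Concentrated or alkaline urine raises the pad's pH and turns the dye blue without protein, which saline standards won't reveal. Try 500 mM citrate at pH 4, 250 mM at pH 3, or less sample per pad, then recalibrate. Extra buffer and lower pH can both flatten the response on paper, so go only as far as you need to, and confirm with spiked urines, including a concentrated one.
- Urine colour or sediment may be adding apparent signal, especially in the dark samples. Run each on a buffer-only pad and subtract that background.
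- Calibration may contribute, because BSA in saline doesn't behave exactly like human albumin in urine. Switch to human albumin in pooled low-albumin urine.
- The hospital values could be low if it also tested frozen urine, particularly after storage at −20 °C. Ask what it received.

Thaw one aliquot from each of the nine and from three or four that agreed. Bring them to room temperature, mix well and spin briefly. Measure pH and specific gravity or creatinine, and run the buffer-only pads.

The deciding test is to pass about 0.5 mL through a rinsed 10 kDa spin filter and put the filtrate on a normal pad. It keeps the salts and most of the pigment but loses the protein, so if it still reads high, the excess is interference. Without filters, adjust a portion to the pH of your pad buffer, match the standards and see whether the excess disappears.

Save an untouched aliquot of each. If the filtrates read blank and the excess persists, send those for total protein and repeat albumin, with electrophoresis if a gap remains. Confirmed proteinuria should go to your study's clinician.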